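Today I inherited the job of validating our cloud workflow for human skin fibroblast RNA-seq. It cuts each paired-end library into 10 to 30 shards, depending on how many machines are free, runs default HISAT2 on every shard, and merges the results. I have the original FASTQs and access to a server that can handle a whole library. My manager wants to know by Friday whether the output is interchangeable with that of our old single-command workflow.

Normally I would compare overall alignment rates, but that number cannot show a read switching from multimapped to unique. That is the switch I should expect. Each shard learns splice sites alone, and having fewer of them seems to remove competing placements. The rates could agree within a tenth of a point while secondary alignments drop by something like a tenth and unique reads gain a percent or two.

So I need three runs of one representative library: intact, 10 shards and 30 shards. For unique reads and secondary alignments, I will tabulate 100 × (merged − unsplit) / unsplit. I will also see whether the fall in multimappers accounts for the extra unique reads. Since totals conceal relocations, I will match unique reads by name and mate, compare their coordinates, and check mismatch rates too.

My expected sizes are only loosely established, and I do not know where the reads truly originated, so I cannot call any gain accuracy. I will recommend a small, fixed number of multithreaded shards, so that machine availability stops influencing our counts.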